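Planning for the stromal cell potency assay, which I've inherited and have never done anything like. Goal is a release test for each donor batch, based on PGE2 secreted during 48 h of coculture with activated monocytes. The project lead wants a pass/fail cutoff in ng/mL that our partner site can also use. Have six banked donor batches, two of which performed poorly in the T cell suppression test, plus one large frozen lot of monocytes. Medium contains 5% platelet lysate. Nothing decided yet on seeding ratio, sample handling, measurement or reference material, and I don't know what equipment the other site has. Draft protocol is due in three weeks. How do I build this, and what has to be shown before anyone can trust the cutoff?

I'd build it around a frozen reference cell batch run in every assay, and propose a cutoff relative to that. Absolute ng/mL values shift with monocytes, kits and sites, and six donors support only a provisional limit.

1. Ask now what equipment the partner has. A shared competitive ELISA is simplest, but may read high because activated monocytes release related prostanoids that the antibody can bind. This isn't true of every kit or culture, and step 4 can miss it. Before quoting ng/mL as true PGE2, check paired aliquots from good and poor batches by LC-MS/MS with a PGE2-d4 internal standard.
2. Pilot stromal cell to monocyte ratios of 1:1, 1:5 and 1:10, starting with 100,000 monocytes in 200 µL and 100 ng/mL LPS. Choose a ratio below the plateau, and fix passage and thaw recovery.
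3. Include each cell type alone with LPS, medium alone and indomethacin-treated coculture. Monocytes make PGE2 and lysate can add background, so reserve one lysate lot.
4. Spin supernatants cold, aliquot and store at -80°C. Show dilution parallelism, 80 to 120% spike recovery and storage stability.
5. Run all six batches on three days with two operators. The poor pair must separate from the rest by more than assay variation, and indomethacin should weaken T cell suppression. Otherwise, consider IDO activity instead.
6. Exchange blinded supernatants, then cells, to separate measurement from culture differences. A shared ng/mL limit needs agreement on both, and applies only to the kit you validated.

In three weeks, deliver the protocol, pilot data and validation criteria, with the cutoff to be confirmed on independent donors. Bank plenty of reference vials first.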